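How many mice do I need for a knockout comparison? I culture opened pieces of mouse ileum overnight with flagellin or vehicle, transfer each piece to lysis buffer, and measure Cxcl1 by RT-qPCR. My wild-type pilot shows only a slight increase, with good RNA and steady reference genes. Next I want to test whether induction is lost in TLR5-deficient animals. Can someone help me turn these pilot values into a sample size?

Repeat the pilot before calculating power, because your harvest may understate the effect. Villi fall off overnight and can take the entire detectable response into the medium. The wall you lysed would still give good RNA and steady references.

Pair flagellin and vehicle pieces within each mouse, matching for the presence of a Peyer's patch, since villi from patch-bearing pieces can respond more strongly. Harvest on ice. Collect the medium with a wide-bore tip, add cold PBS rinses of the tissue and well, and try spinning at 500 × g for five minutes at 4 °C. Confirm that a little of the pellet shows villi under the microscope, lyse the rest immediately, and extract the wall separately.

For each fraction and patch category, calculate ΔCq as target minus reference, then ΔΔCq as treated minus vehicle. Base your power calculation on the between-mouse standard deviation of ΔΔCq in the responding fraction and the genotype difference you need to detect. Which fraction responds to flagellin needs testing, so assay both.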